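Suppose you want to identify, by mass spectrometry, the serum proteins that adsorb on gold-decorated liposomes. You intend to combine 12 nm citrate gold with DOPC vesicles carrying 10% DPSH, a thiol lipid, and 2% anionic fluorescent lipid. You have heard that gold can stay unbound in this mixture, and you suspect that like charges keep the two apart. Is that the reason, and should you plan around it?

**Is charge responsible?** Yes. This membrane is negative, partly through DPSH's phosphate, and repels the negative gold. Simple mixing would have you profiling proteins on separate vesicles and particles.

**What should change?** Turn the vesicles positive first. Either include 25% of the cationic lipid DOTAP by mass, or acidify, add gold and dialyze. Evidence for the acid route comes mostly from light scattering.

**What belongs in this study?** Include thiol-free vesicles before describing any binding as covalent. Because DOTAP's lasting positive charge would influence protein adsorption, choose acidification, and confirm attachment before adding serum.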